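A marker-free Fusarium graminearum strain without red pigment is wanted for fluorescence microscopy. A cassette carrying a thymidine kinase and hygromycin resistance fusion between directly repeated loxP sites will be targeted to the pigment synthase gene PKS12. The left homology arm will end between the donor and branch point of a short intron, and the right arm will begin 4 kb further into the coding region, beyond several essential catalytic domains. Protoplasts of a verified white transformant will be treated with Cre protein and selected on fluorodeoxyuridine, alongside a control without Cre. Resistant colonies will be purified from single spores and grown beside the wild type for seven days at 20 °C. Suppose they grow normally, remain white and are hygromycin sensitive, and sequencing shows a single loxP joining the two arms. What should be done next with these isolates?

White colonies alone say little about excision, since the parent transformant was already white. Fluorodeoxyuridine resistance is also incomplete evidence, because a mutation in the thymidine kinase could provide it, and the control without Cre indicates how often that happens. The sequence settles the matter at this locus, as a single loxP joining the arms is precisely the expected product.

Could the cassette persist elsewhere? Cre releases it as a circle, which should be lost as nuclei divide but could occasionally reintegrate. An expressed copy would restore both hygromycin resistance and fluorodeoxyuridine sensitivity, and these isolates show neither. A silent copy is conceivable, but nothing suggests one. Purification from single spores, together with hygromycin sensitivity, also makes a surviving population of unexcised nuclei unlikely.

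The position of the scar needs a moment's thought. The left arm retains an intron donor, and removing the bulky cassette might allow transcription to run through and splicing to join that donor to a downstream acceptor. The loxP could thus disappear from the message, which might even remain in frame. Had the design merely interrupted an intron, I would worry about pigment returning. Here, however, 4 kb encoding several essential catalytic domains is gone from the chromosome, and no splicing pattern can restore it. Any shortened protein would be unable to make the polyketide precursor. Because this synthase begins the pathway, I would not expect colored intermediates to accumulate either.

Pigmentation does vary with medium, temperature and age, so seven days at 20 °C would be limited evidence by itself. With this deletion, though, whiteness has a structural explanation that holds under other conditions. Normal growth beside the wild type gives me no reason to suspect substantial damage from protoplasting or selection.

I am confident that these are the intended strains, and I see no benefit in redesigning the deletion or analyzing its transcripts. I would freeze stocks and proceed to microscopy, including the usual unlabeled sample to measure the remaining autofluorescence.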